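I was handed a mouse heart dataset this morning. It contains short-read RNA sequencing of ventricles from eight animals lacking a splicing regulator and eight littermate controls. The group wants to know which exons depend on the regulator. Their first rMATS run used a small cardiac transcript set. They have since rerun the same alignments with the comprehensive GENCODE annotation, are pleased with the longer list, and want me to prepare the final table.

The reads stayed the same, so the extra calls came from the annotation. GENCODE includes isoforms from brain, testis and elsewhere, and rMATS turns them into candidate events whether or not hearts make them. I should expect a mixture of real changes and absent structures. Tightening P will not fully separate them, since changing counts do not prove that two paths exist. Deleting all the newcomers would lose real events.

What I need is evidence for each path. First I'll make sure the cardiac set covers isoforms supported in either genotype. Then I'll match the runs by coordinates, allowing inclusion and skipping labels to swap, and flag the GENCODE-only calls.

We have no long reads or independent evidence for the mutants, so I'll require split reads at every defining junction. I must count the two inclusion junctions separately, because their sum can conceal a zero. Pooling genotypes will protect knockout-specific exons.

My table will give unsupported calls over significant calls for both runs, at several read minimums. This screen is unvalidated, so the leading candidates get RT-PCR.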